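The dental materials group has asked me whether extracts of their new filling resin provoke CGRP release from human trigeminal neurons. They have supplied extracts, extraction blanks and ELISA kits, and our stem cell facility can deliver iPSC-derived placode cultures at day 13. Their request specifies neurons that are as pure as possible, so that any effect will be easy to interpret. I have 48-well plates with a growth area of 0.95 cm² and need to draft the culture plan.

The purity requirement worries me most. Placodes taken away from their neighboring flat cells become non-peptidergic and stop expressing CGRP, apparently because they lose a fate signal. I could end up calling a resin inert because my neurons had nothing to release. I will keep the mixed population and explain why sorting and antimitotics are risky. Rat astrocytes would be no solution, as they leave the response to inflammatory soup missing.

I cannot just keep the original dishes, which would overgrow. My plan is this.

1. I will have Matrigel-coated wells ready for day 15, since that coating combined with forskolin helps survival.
2. I will harvest placodes and flat cells together in Accutase, watching under the microscope and easing them apart into single cells.
3. I will suspend them in medium made with N2, B27 without vitamin A, 2 µM forskolin, 0.2 mM ascorbic acid and 20 ng/mL BDNF.
4. Each well gets 190,000 cells of all types, equivalent to 200,000 per cm², and matures until day 55 at the earliest.
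5. I will look for CGRP in most cells carrying a neuronal marker, and for responses to 10 µM capsaicin in around half the neurons.
6. I will confirm by ELISA that soup raises release about three- to fivefold over vehicle in 24 hours. My positive control is 80 mM KCl for four hours. Sumatriptan at 10 µM, started an hour early and continued throughout, should reduce evoked release.
7. Then I will divide release with each extract by release with its blank. Forskolin promotes secretion, so all conditions get the same amount.

The culture method has only modest support, and resin testing is my own extension, so I will repeat the controls in every batch and check viability. My report must also say that an extract could act indirectly through the non-neuronal cells.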